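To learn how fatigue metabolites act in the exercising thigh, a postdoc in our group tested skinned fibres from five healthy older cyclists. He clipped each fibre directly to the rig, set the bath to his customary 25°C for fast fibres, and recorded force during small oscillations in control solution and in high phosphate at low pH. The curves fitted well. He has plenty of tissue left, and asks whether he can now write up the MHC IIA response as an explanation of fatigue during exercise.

Repeat the measurement at 37°C before drawing that conclusion. Phosphate combined with acidosis can slow IIA kinetics at 25°C yet quicken them at body temperature, so even excellent fits may point the wrong way.

Fear of losing fast fibres should not prevent this, provided the mounting changes. Treat both ends with dye-marked glutaraldehyde and fasten fresh T-clips there. Give one maximal activation at 15°C, relax, and readjust sarcomeres to 2.65 µm. Warm over 1–2 minutes in relaxing solution, rezero force and pre-activate in low EGTA. Include ATP regeneration and dithiothreitol, hold oscillations to 0.05% of length, and finish within about three minutes. Discard poor fits and fibres whose tension falls more than 10%.

Handled this way, roughly nineteen in twenty fibres of either main type should pass. For 18 usable IIA fibres, assuming they make up 55% of the tissue, test 18/(0.95 × 0.55), or 35 untyped fibres.

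That yield has not been widely confirmed, so tally early rejections and revisit fixation if they clearly exceed 12%.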